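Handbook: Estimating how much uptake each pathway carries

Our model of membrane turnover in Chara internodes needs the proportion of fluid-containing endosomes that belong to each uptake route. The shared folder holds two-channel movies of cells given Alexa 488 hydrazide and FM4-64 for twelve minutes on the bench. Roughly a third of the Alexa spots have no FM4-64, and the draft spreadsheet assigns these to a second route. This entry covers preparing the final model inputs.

In walled cells, two dyes added together may reach the plasma membrane at different times. Vesicles formed in between look single-labelled, so these movies cannot yet justify a second route.

1. Chill fresh cells for ten minutes to pause endocytosis.
2. Load 2 mM Alexa 488 hydrazide and 10 µM FM4-64 together for 45 minutes on ice. This matters most, because both must be waiting at the membrane when uptake resumes.
3. Wash ice-cold for ten minutes, and confirm that the cytoplasm has no puncta, showing that the block held.
4. Chase for about 40 minutes at room temperature. Give warm-loaded cells the same chase so that the groups are comparable.
5. For each cell, divide double-labelled puncta by all Alexa-positive puncta.
6. If cold loading removes most Alexa-only puncta, treat them as a probable staining or detection effect and do not model them as a route. Otherwise, extend loading until overlap plateaus and check detection limits first.

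Evidence for wall retention is thin, and some sorting remains possible, so carry any remainder as an uncertainty.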